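When starting somatic embryogenesis from mature Catalpa bungei embryos, the usual medium of 2,4-D with little cytokinin gives only brown callus that dies on prolonged subculture. Use 1.5–2.0 mg/L benzyladenine (BA) with a little naphthaleneacetic acid (NAA) instead, and expect green callus from just over half the explants.

Cytokinin dominance is the likely reason, but the recipes are not a like-for-like comparison. They differ in BA level, auxin type and auxin dose, so 2,4-D itself could be responsible. Switching the whole recipe works either way.

Plate whole embryos on MS with 1.5 mg/L BA, 0.2 mg/L NAA, 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8 and 25°C. Raising BA to 2.0 mg/L gives similar green callus with more browning. Once the cotyledons, hypocotyl and plumule emerge, culture them separately on the same medium. Score at 20 days and subculture every three weeks. Count green, yellow and brown callus separately, because a total can reward tissue that later dies.

The best lighting for induction is uncertain, but 16-hour days at about 40 µmol/m²/s are the best bet, since greening normally needs light. If you plan to induce in darkness, keep a few plates lit and compare them at 20 days before discarding anything for being pale.

Carry green, compact callus forward. It can produce embryos and plantlets, although it is not shown to be better than yellow callus. Transfer it to DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Expect nearly half to become yellow-green and compact. DKW clearly beats MS and Woody Plant Medium at this stage.

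Move the yellow-green callus to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Ordinary and 1.5-strength MS perform similarly, but DKW with these same hormones gives no embryogenic callus. On MS, expect roughly one in seven to convert, and allow up to about six weeks. Multiplying the stage rates suggests three or four embryogenic calli per hundred explants, so plate generously.

This holds for one seed family, half-sib family 12–13, collected about 80 days after full bloom. Check before relying on it in other seed sources, some of which culture successfully on DKW. For any new source, compare 1.0, 1.5 and 2.0 mg/L BA at induction, favor green callus with little browning, and confirm that embryos follow. Induction with 2,4-D remains appropriate for immature C. bungei embryos and many other species.

For mature embryos, start on MS with BA and NAA, preferably in the light, pass green callus through DKW, and return to MS to obtain embryogenic callus.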